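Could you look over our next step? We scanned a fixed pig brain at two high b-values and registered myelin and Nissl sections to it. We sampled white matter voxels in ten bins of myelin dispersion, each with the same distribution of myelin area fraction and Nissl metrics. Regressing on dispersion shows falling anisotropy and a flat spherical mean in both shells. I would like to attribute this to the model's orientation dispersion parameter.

A quick regression on dispersion can wrongly point to extra-axonal space replacing axons when dispersed voxels also contain less myelin, because density slips a small spherical mean shift into the slope. Your bins share the same myelin density distribution, so that cannot drive your result.

Keep the regression you have. Bootstrap voxels for uncertainty on the slopes, then overlay the model's predicted pattern for increased orientation dispersion. Lower anisotropy with unchanged means is what it predicts. If both shells agree within uncertainty, report the attribution as you intended.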